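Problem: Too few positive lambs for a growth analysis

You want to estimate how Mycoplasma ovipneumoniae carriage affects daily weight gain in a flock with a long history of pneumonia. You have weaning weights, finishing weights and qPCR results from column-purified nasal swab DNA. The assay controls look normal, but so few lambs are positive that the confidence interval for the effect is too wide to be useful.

Most people would first add more template or enrol more lambs. Extra template can worsen matters, because nasal DNA preparations may remain strongly inhibitory after purification. Extra lambs would be misclassified in the same way, leaving carriers in your comparison group.

Repair the classification before fitting the model. Retest the whole set with paired undiluted and 1:10 wells, and count a specific product in either. The positive group may grow severalfold. That expectation comes from limited evidence, so compare the numbers detected only with dilution and only without it.

For lambs positive twice, diluted Cq minus undiluted Cq should be about 3.3. A distinctly smaller gap signals inhibition. In those lambs and the rescued ones, take ten times the diluted quantity as the load, after checking with a spike or another dilution. If gaps are normal and nothing is rescued, retain the original results.

Most carriers may still go undetected. Resample from the nasopharynx, where target is more plentiful and extracts are cleaner, or describe your exposure variable as detectable nasal shedding.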